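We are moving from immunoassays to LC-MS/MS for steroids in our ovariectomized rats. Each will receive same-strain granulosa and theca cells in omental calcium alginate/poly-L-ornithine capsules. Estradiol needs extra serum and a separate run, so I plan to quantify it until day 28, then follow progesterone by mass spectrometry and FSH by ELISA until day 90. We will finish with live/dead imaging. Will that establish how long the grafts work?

Keep the estradiol run every week through day 90. Whatever the instrument, your substitutes can miss a decline starting around day 40-60. Progesterone may stay level and FSH and LH low, and you may recover unbroken capsules with live cells and hardly any fibrosis.

First confirm that your quantification limit reaches ovariectomized concentrations with a serum volume you can safely draw weekly. Include ovary-intact and empty-capsule rats, because a partial loss can leave estradiol above background. Subtract the empty-capsule mean from the grafted mean at days 30 and 90, then divide the later difference by the earlier. A value near one indicates sustained output.

You may see no loss. Calcium gives mixed results between labs, and nobody knows why coated omental capsules can falter when uncoated beads under the skin can hold for twelve weeks.

Should only estradiol fall, examine the gel ahead of luteinization, using von Kossa staining to look for calcification. Limited evidence suggests that strontium crosslinking prevents both visible mineral and the decline, so test it in a parallel arm.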